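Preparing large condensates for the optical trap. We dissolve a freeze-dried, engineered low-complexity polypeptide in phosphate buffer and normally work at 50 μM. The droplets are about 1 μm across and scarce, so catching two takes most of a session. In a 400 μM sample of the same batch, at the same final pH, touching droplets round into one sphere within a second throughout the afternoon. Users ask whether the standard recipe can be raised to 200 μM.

The usual remedy is to add protein, and its flaw is that it guarantees only more dense phase at equilibrium. Aggregation-prone domains dissolved at high concentration can stall as tiny, nonfusing droplets and even lose turbidity. This batch, however, merges promptly at twice the proposed concentration, so it is not stalling. Raise the concentration as requested.

1. Prepare 200 μM in the usual buffer. The droplet volume fraction is (C − Csat)/(Cdense − Csat), where C is the total concentration, Csat the saturation concentration and Cdense the concentration inside droplets. Quadrupling C therefore gives at least four times as much dense phase.
2. Keep the salt and final pH unchanged, because those are the conditions in which the material is known to flow.
3. Let the droplets coalesce to a convenient size, and use that waiting time in every session, since size depends on age.
4. Trap pairs and record as normal. If stray droplets keep entering the trap, reduce the concentration a little to clear the field.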